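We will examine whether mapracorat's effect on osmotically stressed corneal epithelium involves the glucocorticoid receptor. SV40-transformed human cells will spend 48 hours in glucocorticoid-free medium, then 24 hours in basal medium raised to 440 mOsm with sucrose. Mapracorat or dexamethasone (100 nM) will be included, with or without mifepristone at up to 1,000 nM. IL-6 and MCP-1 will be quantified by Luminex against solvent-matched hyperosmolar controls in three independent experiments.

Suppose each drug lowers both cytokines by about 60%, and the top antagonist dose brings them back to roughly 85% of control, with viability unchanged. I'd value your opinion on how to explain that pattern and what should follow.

If I imagine concluding that the glucocorticoid receptor mediates this effect and later proving wrong, the step I would revisit is the antagonist. Solvent-matched controls and unchanged viability cannot tell me whether mifepristone alters cytokine release by itself. An independent increase could look like reversal.

How large would that increase need to be? Moving from 40% to 85% of control requires roughly a doubling, for both IL-6 and MCP-1, without toxicity. I see little reason to expect that. After 48 hours without glucocorticoids and treatment in basal medium, there should be little residual steroid suppression for mifepristone to lift. Its partial agonism would tend to lower these cytokines, which could explain the incomplete recovery but would not create the rebound. Meanwhile, a tenfold excess of a high-affinity antagonist is just what I would expect to displace most of either drug.

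I also wonder about mifepristone's blockade of the progesterone receptor. For that to mislead me, mapracorat would have to suppress both cytokines mainly through that receptor. It is a selective glucocorticoid receptor ligand, and dexamethasone shows the same suppression and reversal alongside it, so I find that unlikely.

I would therefore read the pattern as good pharmacological evidence that mapracorat, like dexamethasone, suppresses osmotically induced IL-6 and MCP-1 largely through the glucocorticoid receptor. The antagonist removes about three quarters of the inhibition, and the remaining 15 percentage points do not establish a second pathway, since incomplete competition or partial agonism would suffice. I would go ahead, making sure the layout includes hyperosmolar wells with mifepristone alone, and check that recovery rises with antagonist dose. Receptor knockdown would then give independent confirmation, and NF-κB, AP-1 and p38 measurements would address the downstream mechanism.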